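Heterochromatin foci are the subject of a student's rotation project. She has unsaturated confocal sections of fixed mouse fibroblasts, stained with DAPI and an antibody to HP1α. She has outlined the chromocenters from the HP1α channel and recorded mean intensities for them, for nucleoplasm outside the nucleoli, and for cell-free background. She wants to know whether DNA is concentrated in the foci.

Intensity equals background plus DNA concentration times staining efficiency. Subtracting background and dividing gives:

R = (focus mean − background) / (nucleoplasm mean − background).

R points the wrong way when DNA-rich foci stain very inefficiently. Tetrahymena's Pdd1p bodies apparently do, which is why they require an anti-DNA antibody. These cells, however, come from mice, whose compact chromocenters stain brightly with DAPI. She can therefore calculate R from her existing DAPI images and read values above 1 as supporting enrichment. As usual, R describes relative staining, since AT-rich satellite DNA also contributes to the brightness.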